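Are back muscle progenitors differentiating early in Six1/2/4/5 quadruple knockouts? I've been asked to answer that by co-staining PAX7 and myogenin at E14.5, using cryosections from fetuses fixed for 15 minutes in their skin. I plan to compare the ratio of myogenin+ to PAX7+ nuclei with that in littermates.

Any PAX7+ nuclei I miss will exaggerate differentiation. Citrate retrieval can miss them in this mutant even when littermates stain beautifully, and cold acetone can uncover them. Since that rests on bench experience alone, I'll check it. With both genotypes prepared identically, I'll give adjacent sections citrate, acetone (−20°C for 10 minutes, then 10 minutes drying) or both, alongside no-primary controls. A PAX7 blank will mean absence only if an independent progenitor marker agrees, and myogenin isn't one. I'll calculate all ratios using the single treatment that best reveals specific nuclear PAX7.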